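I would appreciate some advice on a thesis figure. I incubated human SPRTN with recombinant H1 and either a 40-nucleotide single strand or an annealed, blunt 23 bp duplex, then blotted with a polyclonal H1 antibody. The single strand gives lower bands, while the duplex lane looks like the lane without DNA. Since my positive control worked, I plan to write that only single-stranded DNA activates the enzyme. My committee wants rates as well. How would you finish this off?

Hold off on that sentence, because your duplex lane is inconclusive. Blunt duplexes of this length can activate SPRTN, but the main cut lies only about 2 kDa from H1's C-terminus. What remains has around nine tenths of the original mass, still binds your antibody and can blend into the uncut band. Single-stranded DNA also promotes deeper cuts, so your positive control shows only that the blot detects those.

The most important change is to follow the piece that comes off.

1. Make H1 with a single cysteine at the very end of its C-terminal tail and couple Cy5 to it. Every clipped molecule will then vanish from the fluorescent parent band.
2. Remove unreacted dye thoroughly, or it may mask the peptide. Purify the duplex too, so that residual single strands cannot explain any activity.
3. Combine 2 µM SPRTN, 1 µM labeled H1 and 2.7 µM DNA at pH 7.4 with 150 mM NaCl. Incubate at 30°C and sample at, for example, 0, 5, 15, 30, 60 and 120 minutes. Run no-DNA, no-enzyme and catalytically inactive enzyme reactions alongside.
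4. Separate on Tris-Tricine without letting the front run off. Scan each complete lane before staining.
5. Call the duplex an activator if any product accumulates above the controls. A lone band near 2 kDa is enough. Check that it strengthens as the parent band fades.
6. Divide each parent-band intensity by its starting value and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau. Give your committee the initial rate, k(1 − P), and describe product sizes and SPRTN autocleavage separately.

Restrict your conclusion to these DNAs, this salt concentration and unmodified H1. Circular duplex DNA should not be assumed to behave like your oligonucleotide, and polyubiquitinated substrates can be cut on the order of a hundred times faster. Missed clipping might explain earlier negative reports, but that is unproven.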